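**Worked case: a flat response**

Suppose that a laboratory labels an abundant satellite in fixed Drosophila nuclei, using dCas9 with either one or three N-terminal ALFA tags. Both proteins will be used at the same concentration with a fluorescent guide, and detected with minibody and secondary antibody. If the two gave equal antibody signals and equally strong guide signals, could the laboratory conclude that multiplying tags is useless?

Poor DNA binding by the longer protein is the obvious worry, but equal guide signals would dispose of it.

The weakness is that both test points sit at the bottom of a series. A few closely packed sites can behave like one, possibly because bulky detectors obstruct each other, even though longer arrays give real gains. One and three ALFA copies may both lie on that initial plateau, so stopping there could discard a severalfold improvement.

On plant centromere repeats, three tags indeed match one, yet signal then climbs almost proportionally up to twelve. Six at each terminus gives about twice the signal of three at each. Short linkers bring no measurable gain, and twelve at each terminus gives weaker labelling with more background. The laboratory should therefore test six at each terminus against its single tag, at matched concentrations. If fly nuclei behave similarly, the antibody-to-guide ratio should rise about fivefold.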